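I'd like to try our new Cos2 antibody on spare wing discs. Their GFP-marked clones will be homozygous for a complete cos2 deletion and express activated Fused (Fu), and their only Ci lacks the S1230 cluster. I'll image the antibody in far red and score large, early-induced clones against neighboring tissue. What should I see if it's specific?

Bleed-through from the clone marker is the usual worry, but GFP and far red are well separated.

Your genotype does combine missing input sites with a missing regulator, which can overturn a target's expected response. Without Cos2, Fu stimulates intact Ci, but fails to stimulate and often inhibits variants lacking a site cluster, for reasons still unknown. That may well happen in your clones, and it would matter if you were measuring Ci activity.

You are measuring Cos2 protein, though, and no change in Ci activity can make a deleted gene produce it. Use the discs as planned. A specific antibody should stain the neighboring tissue and drop to background inside the clones, with the boundary following the GFP.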